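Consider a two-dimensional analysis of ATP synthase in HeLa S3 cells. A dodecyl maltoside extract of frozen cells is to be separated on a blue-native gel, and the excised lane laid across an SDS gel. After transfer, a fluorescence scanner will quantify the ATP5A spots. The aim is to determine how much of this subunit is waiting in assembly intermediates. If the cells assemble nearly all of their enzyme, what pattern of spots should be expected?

A spot's horizontal position records the particle in which ATP5A travelled through the first gel. Intact enzyme gives a spot at the holoenzyme position, and free F1 gives one further along. Some extracts of this kind show free F1 under blue-native conditions, probably because Coomassie separates it from Fo. Two spots may therefore appear even with healthy assembly.

Call the extract's free fraction f, and the fraction of holoenzyme split by the method d. Then:

observed free fraction = f + d(1 − f).

Neither the SDS step nor a better scanner can distinguish these terms, because both act after the native separation. Testing the second term requires changing that separation while keeping the extract constant.

Accordingly, run matched 5–10 µg portions by blue-native and high-resolution clear-native PAGE, on 3–12% gels with 3% stacks. For clear-native, omit Coomassie, put mixed anionic and neutral detergents in the cathode buffer, and add 0.1 volume each of 50% glycerol and 0.1% Ponceau S to the sample. Blot for ATP5A and calculate F1/(F1 + holoenzyme). Agreement points to the sample or its preparation. If clear-native gives less, try that complete method first as the native dimension.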